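How many substances can one signal hold?

On brain western blots, secreted amyloid precursor protein runs almost alongside the full-length form. An antibody against a domain they share detects both, so calling the band "secreted protein" overstates secretion.

In plasma sorted by size, a fatty-acid-linked oligonucleotide drug travels where albumin does. Yet that peak can survive albumin's absence, possibly because scarcer proteins of similar size also carry the drug. In both cases, size leaves several candidates standing.

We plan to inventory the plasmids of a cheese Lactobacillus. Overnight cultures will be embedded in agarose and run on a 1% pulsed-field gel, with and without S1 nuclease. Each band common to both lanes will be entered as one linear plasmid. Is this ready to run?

Match the parts:

| Size signal | Assumed occupant | Possible companion |
|---|---|---|
| Blot band | Secreted protein | Full-length protein |
| Plasma peak | Albumin | Another carrier |
| DNA band | Linear plasmid | Opened circle |

A circle can sit in the well until S1 opens it, then join a similarly sized linear plasmid. The lanes match, and the inventory comes up short.

The plan gives only a minimum, so add two tests. First, use genome sequence to make replicon-specific Southern probes, and blot both lanes, wells included. A retained circle marks the untreated well and the treated band. Second, since some circles band without S1, cut each candidate once, well away from its supposed ends. Two shorter fragments mean linear, and one full-length fragment means circular.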